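A bioinformatician would naturally expect a program that finds membrane-spanning helices well in general to do well on a familiar protein family. Some do far worse. The specific reasons are unknown, but a family's similar sequences let one weakness recur many times.

An immunologist might expect macaques to reject a partly mouse antibody delivered by gene therapy, as they often reject HIV antibodies. Yet limited evidence shows that it can work for months. The HIV antibodies may be poor guides because they are unusually heavily mutated.

Both forecasts treat experience with one group as universal.

**Exercise**

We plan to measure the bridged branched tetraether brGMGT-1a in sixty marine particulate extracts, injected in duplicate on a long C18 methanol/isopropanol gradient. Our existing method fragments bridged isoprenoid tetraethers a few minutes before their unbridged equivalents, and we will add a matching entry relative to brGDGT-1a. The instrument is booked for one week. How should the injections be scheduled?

**Solution**

The schedule rests on a timing rule imported from a different lipid class. Such rules make the newcomer seem more like the source than it is. The isoprenoids correspond to the general benchmark and the HIV antibodies, although no mechanism is shared. An early window could leave us with 120 injections and no fragment spectra of the target.

The analogies only prompt a check. The actual order is an unexplained observation: brGMGT-1a follows brGDGT-1a, with maxima about 0.4 and 0.7 minutes later.

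Therefore schedule a characterised extract containing brGMGTs first. Locate brGDGT-1a at m/z 1022.010 and fragment every 1019.994 peak, starting with the next minute. Look for suppressed loss of a whole alkyl chain, which distinguishes the target from brGDGT-1b, a compound with the same formula. Set the window around both confirmed peaks, allowing for drift, and only then queue the duplicates in random order.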